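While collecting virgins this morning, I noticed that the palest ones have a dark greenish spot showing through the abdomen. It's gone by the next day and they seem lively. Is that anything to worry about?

No, that's normal. The spot is the meconium, waste left in the gut from pupal development, and flies pass it within the first several hours after emerging.

It's also the best visible sign that a female is a virgin, because one that is still pale and carrying it is too young to have mated. Young males have it too, and their pale abdomens can look female, so sex them by the genitalia and the sex combs on the forelegs.

Females without the spot can still be virgins if you cleared the vial within about eight hours at 25°C, or 16 hours at 18°C. For an important cross, hold them for three or four days and check that no larvae appear.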